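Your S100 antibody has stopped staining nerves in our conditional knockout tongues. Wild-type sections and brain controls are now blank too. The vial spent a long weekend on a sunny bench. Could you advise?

The antibody has most likely been damaged by heat and sunlight. With wild-type and brain controls also blank, the knockout isn't the explanation, and I'd replace the vial.

To confirm, stain wild-type brain with the old vial and a fresh or borrowed one side by side, at your usual dilution. If only the fresh one works, discard the old. If both fail, test the secondary with another primary from the same host, then check your retrieval buffer and imaging settings.

Meanwhile, SOX10 will mark Schwann cell nuclei, or TUJ1 the axons. Store the replacement in aliquots as the datasheet directs, and restain the knockouts alongside controls before interpreting them.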